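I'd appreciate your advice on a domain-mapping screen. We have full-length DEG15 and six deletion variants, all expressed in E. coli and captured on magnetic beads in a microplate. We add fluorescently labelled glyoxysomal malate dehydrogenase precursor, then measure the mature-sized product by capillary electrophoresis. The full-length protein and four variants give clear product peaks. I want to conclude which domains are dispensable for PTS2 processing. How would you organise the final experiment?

Ranking those peaks could lead you to call a domain dispensable when none of your proteins performs native processing at all. Malate dehydrogenase precursor has such an accessible junction that unrelated proteases, and DEG15 behaving as a general protease, release the mature form. Beads and fluorescence do not change that. Establish first that the full-length protein handles more demanding substrates.

1. Prepare labelled thiolase and glyoxysomal citrate synthase precursors, and clear them for 20 minutes at 50,000 × g. These determine the outcome. Your present substrate only reports that a protease is active.
2. Load beads with newly purified enzyme whose integrity you have checked by gel. Avoid overnight storage at 4°C, which increases breakdown.
3. Use 10 µL of enzyme suspension and 10 µL of substrate per well. Test 2 mM calcium plus calmodulin against 2.5 mM EDTA/EGTA at 30°C, reading at three hours and the next morning. Chelators can strip nickel beads, so elute first if you use those.
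4. Include buffer-only wells, catalytically inactive enzyme and mature standards. Add plant-derived dimer if obtainable, to verify that the labelled substrates can be cut and to set peak thresholds.
5. Assess general proteolysis separately with 0.13% β-casein at 30°C, sampling at the start and after 4 and 24 hours.
6. Count a protein as competent only if both deciding substrates give discrete mature peaks not seen in negative wells. A drop with chelators is supporting evidence.

Even the full-length protein may fail despite calcium and calmodulin. If so, resist returning to the easy substrate, and move the comparison into deg15 knockout plants. Preserve each variant's peroxisomal targeting signal, use full-length DEG15 as the positive control, and immunoblot for precursor and mature thiolase and malate dehydrogenase. The latter is trustworthy in plants. Before calling a domain essential, confirm that the deletion protein accumulates, since RNA cannot demonstrate stability.

Experience with bacterial DEG15 is narrow, and this assay has no established recombinant positive control, so validate it before screening the whole panel.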